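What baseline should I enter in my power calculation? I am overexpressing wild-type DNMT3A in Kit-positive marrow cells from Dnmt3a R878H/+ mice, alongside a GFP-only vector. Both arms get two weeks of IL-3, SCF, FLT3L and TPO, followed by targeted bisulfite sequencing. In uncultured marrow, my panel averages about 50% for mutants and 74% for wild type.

Most people would enter 50%, but expect your GFP cells to climb. Heterozygotes retain some DNMT3A activity and partly remethylate in culture, probably because expression stays high. Only with Dnmt3a-null cells would I assume little movement.

Enter 50 + f × 24, where f is the fraction recovered through culture alone. Measure it in a two-week GFP-only pilot, or use 0.5 as a cautious guess. That gives 62%, leaving 12 points to detect and requiring about four times the replicates. Judge rescue against GFP cells harvested the same day.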